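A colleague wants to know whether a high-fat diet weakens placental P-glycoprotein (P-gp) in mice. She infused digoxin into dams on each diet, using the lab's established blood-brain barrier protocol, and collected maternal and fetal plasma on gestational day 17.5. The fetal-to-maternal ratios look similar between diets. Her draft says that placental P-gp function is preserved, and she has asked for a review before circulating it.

Digoxin is the customary P-gp probe, but in mouse placenta it could give similar ratios even if much of the activity were gone. P-gp sits between two syncytial layers whose cytoplasms are joined by gap junctions. Narrow drugs that cross membranes poorly appear to take these channels and miss the pump. Success in brain says nothing about this route.

I recommend repeating the experiment as follows.

1. Switch to paclitaxel. This matters most. It is lipophilic, and its minimal projection diameter of 1.6 nm exceeds the roughly 1.4 nm pore, whereas digoxin's is 1.3 nm.

2. Size the groups using the expected fold change, R/[1 + a(R − 1)]. Here R is the knockout-to-wild-type ratio from steady-state plasma data, and a is the fraction of activity remaining. On day 17.5, halving activity should raise the paclitaxel ratio by about three quarters, and the digoxin ratio by under a fifth.

3. Start with about 3 µg/h subcutaneously for 48 hours, and verify a plateau. Aim to quantify 0.2 ng/mL, since fetal concentrations will be only a few percent of maternal.

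4. Measure maternal and fetal unbound fractions by equilibrium dialysis for each diet. Multiply the total ratio by the fetal fraction divided by the maternal fraction, so that altered binding is not mistaken for altered transport. Match gestational age, because fetal albumin is rising steeply.

5. Include knockout or inhibitor controls if possible, and quantify MDR1A and MDR1B in the labyrinth. An unbound ratio below one can persist without P-gp.

The bypass is inferred, and the size rule rests on few drugs, so those controls also check that the probe responds in your hands. For now, the draft should leave the effect of diet unresolved.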